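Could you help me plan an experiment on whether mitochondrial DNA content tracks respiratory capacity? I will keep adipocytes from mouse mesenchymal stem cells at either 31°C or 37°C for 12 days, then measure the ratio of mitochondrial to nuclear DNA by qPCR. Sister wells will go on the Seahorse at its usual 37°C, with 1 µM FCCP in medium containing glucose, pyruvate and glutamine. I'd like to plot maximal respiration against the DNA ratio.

Your cool cultures will be measured six degrees above their growth temperature. Expect their DNA ratio to double while their maximum matches the controls, wrongly suggesting that the extra DNA brings no extra capacity. These cells do have a higher maximum when both groups are assayed at 31°C, but a 37°C assay conceals it.

Prepare duplicate plates carrying both culture groups. Run one at 31°C and one at 37°C, subtract the rate left after rotenone and antimycin, and compare groups within each run. Make two plots against the DNA ratio, each labeled with its assay temperature.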